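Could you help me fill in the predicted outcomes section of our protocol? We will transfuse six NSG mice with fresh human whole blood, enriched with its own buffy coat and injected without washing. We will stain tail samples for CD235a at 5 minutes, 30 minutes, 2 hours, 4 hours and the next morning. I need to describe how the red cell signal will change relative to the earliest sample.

The natural first guess is a fall from 100%, perhaps with a partial recovery. However, the initial fall happens before you sample, because human cells begin leaving the circulation within minutes. Your 100% is therefore a low point.

Write that red cells should rise above baseline over 2–4 hours, probably through release of sequestered cells, and become scarce by 24 hours. Leave out any opening dip. Commit only to the direction, as the supporting data are sparse and the height varies. To locate the low point, run a pilot with closely spaced bleeds from 1 minute.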